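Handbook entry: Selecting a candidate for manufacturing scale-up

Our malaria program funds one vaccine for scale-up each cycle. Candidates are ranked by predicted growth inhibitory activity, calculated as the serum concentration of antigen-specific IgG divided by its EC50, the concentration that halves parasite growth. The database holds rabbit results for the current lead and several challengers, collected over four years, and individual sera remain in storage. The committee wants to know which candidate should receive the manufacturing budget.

These records accumulate one immunization campaign at a time, so each EC50 reflects both a vaccine and a cohort. Cohort alone can shift EC50 two- to threefold, changing the score by the same factor and potentially reversing the ranking. This estimate has little evidence behind it, so step 4 checks it locally.

1. Treat rankings across campaigns as provisional, even after retesting sera together, because retesting leaves cohort differences in place.

2. Randomize one batch of rabbits among the finalists, the lead on its original regimen, and negative controls. Use one facility, period and final-dose-to-bleed interval so that candidates face the same conditions.

3. Measure specific IgG and EC50 for each animal, and calculate its score. Base funding on geometric mean score ratios to the concurrent lead, with confidence intervals, since only these comparisons separate candidate from cohort.

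4. Assay stored lead sera as a separate group. Departure from their recorded EC50s suggests drift or storage damage. Otherwise, disagreement with the fresh lead group suggests a cohort or vaccine-lot effect.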